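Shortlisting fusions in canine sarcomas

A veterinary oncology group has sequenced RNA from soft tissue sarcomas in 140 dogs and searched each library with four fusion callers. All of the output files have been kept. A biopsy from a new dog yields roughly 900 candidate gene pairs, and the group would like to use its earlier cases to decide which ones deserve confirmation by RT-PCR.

Most analysts would first merge the archived lists and discard common pairs. However, one error-prone program can report a real driver falsely in so many dogs that it gets discarded too. Keep the caller's name attached to every call, old and new, and require agreement first. Start with two callers, tuning against confirmed fusions. Then calculate the fraction of dogs in which that many callers found the pair in one sample, and remove pairs far more frequent than your commonest driver. Where just one program reports a pair habitually, discount its vote and judge the remaining support.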